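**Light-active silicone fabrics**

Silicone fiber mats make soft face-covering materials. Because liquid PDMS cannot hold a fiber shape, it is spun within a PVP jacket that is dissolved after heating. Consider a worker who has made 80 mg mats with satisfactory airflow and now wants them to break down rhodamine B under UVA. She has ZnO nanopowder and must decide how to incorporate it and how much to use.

Cure and wash the fibers before they encounter any ZnO. Stirring powder into the jacket solution saves a step, but can leave a film that passes almost no air, even when barely 1 wt% remains. The jacket conceals the problem by keeping freshly spun fibers normal in appearance.

Spin unfilled fibers onto a 100 °C mesh, maintain that temperature for 24 hours, and strip the jacket with three ethanol washes. Place the supported mat in a 0.1–0.35 mg/mL suspension of ZnO in isopropanol, providing 4–14% of its mass. Dividing this dose by the concentration gives the volume. An 80 mg mat at 12% needs 9.6 mg, or 32 mL at 0.3 mg/mL. Irradiate at 365 nm and 5 mW/cm² for two hours, then rinse and dry.

Confirm separate fibers and adequate airflow against several controls before testing dye, since films also bleach it. Adopt the lowest sufficiently active loading relative to illuminated plain silicone, and test filtration separately. For other particles or curable cores, fusion is an untested risk to check after washing.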